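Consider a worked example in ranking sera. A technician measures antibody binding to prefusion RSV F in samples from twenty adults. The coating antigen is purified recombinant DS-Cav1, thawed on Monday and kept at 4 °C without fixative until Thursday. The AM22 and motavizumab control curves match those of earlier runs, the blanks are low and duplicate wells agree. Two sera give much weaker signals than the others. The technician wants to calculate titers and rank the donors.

The titers can be calculated in the usual way. Three days of refrigeration would matter if the antigen were unfixed virus, because ordinary F on particles refolds spontaneously and irreversibly. Sonicated or days-old A2 preparations can therefore bind motavizumab well while barely binding AM22. Here, however, the antigen is DS-Cav1, a protein engineered to stay in the prefusion conformation, and it should not follow that timescale. The normal AM22 curve agrees with this. There is no reason to add formaldehyde or replace the antigen.

Subtract the blank, average the duplicates and plot absorbance against the logarithm of dilution. Fit a four-parameter logistic curve for each serum, and interpolate the dilution at which it crosses a cutoff chosen in advance for all samples. Report the reciprocal of that dilution as the titer, and rank the donors accordingly. If a serum never reaches the cutoff, report it as below the lowest dilution tested.

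The two weak sera can be read as having less antibody that binds this antigen. As always, binding titers do not by themselves establish neutralization.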